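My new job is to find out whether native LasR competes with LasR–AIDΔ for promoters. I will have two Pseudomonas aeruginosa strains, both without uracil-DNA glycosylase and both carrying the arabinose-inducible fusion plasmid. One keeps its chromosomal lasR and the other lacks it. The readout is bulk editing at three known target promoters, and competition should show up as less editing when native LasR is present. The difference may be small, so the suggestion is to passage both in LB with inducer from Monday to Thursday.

A Thursday harvest could have me reporting no competition simply because both signals had become too faint to tell apart. I would also be treating the numbers as three days of accumulated binding, which they are not. With this fusion in this host, bulk promoter editing reaches its maximum at around 24 h and is lower after continued induction and passaging. I cannot assume that both strains lose signal equally, so even a clear late difference would be hard to interpret.

The comparison belongs at the peak. This is what I need to do.

First, I will start three independent cultures of each strain in LB with the plasmid's antibiotic. Each gets 0.4% arabinose and 20 μM 3OC12-HSL at an OD600 of 1.0, and its clock starts then. They will shake at 37 °C, with a fivefold dilution into fresh inducing medium every 12 h.

Second, I will take the main pellets at 24 h, at the end of the second round. Since I am varying the host's genotype, I will also freeze pellets at 12, 36 and 48 h to see whether the strains share the same timing.

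Third, I will amplify the three promoters from each pellet and Sanger-sequence the bulk products. My estimate of editing will be the height of the edited base's peak over the summed heights of the edited and original peaks, at the same positions in both strains. A promoter that is blank in both says nothing about competition, so I will swap it for another.

Finally, I will compare the strains promoter by promoter. Lower editing with native LasR, beyond the variation among cultures, would be consistent with competition. If the strains peak at different times, I will show both full curves.

I will induce on Monday morning and book Tuesday morning for the main harvest.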